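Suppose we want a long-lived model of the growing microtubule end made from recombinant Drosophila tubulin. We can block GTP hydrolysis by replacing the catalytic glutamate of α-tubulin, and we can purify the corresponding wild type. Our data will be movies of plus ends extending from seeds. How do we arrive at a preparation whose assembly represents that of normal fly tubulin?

A kymograph slope reports net subunit addition, which a substitution can alter even as it blocks hydrolysis. In human α1B/βIII, the conservative αE254Q grows and nucleates too fast and curves more with EB3, while αE254N grows slowly. Both incorporate roughly as supplied, making composition an adjustable quantity, and 20% Q with 80% N assembles like wild type.

Begin with that ratio of the equivalent fly mutants. Compare it with fly wild type at 10 µM total tubulin under identical conditions, and assess decoration with 40 nM fluorescent EB3, separately if the assay lacks it. Fast or curved growth suggests trying less Q, while slow growth or segmented binding suggests more.

One way to choose a new fraction f is to measure several ratios and fit plus-end speed to a saturating exponential:

v(f) = v₀ + A[1 − exp(−kf)].

Here v₀ is the pure N speed, A the limiting increase and k the steepness. Setting v equal to the wild-type speed w gives

f = −ln[1 − (w − v₀)/A]/k.

Speed now agrees by construction, so test nucleation and protofilament number. Adopt the ratio if those also match, and revisit it if they don't.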